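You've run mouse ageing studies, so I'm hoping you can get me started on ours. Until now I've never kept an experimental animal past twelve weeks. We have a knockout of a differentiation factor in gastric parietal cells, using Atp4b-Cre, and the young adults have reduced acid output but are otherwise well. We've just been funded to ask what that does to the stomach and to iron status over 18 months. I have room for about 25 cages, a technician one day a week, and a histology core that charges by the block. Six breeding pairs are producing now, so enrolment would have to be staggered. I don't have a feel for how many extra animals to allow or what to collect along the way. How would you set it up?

I'd build it around one well-powered 18-month cohort, with smaller harvests at three and nine months, and allow for losing 25 to 30% by the end, assuming a C57BL/6 background.

1. Enrol the oldest cohort first, at 14 per sex per genotype to finish with about ten, since iron status differs by sex. That takes about 14 cages. Add five per sex per genotype for nine months, cut back to two breeding pairs, and breed a similar three-month group as space opens.
2. Use Cre-negative floxed littermates as controls, co-housed from weaning, and record each enrolment batch for analysis. Never regroup adult males. A few Cre-only mice are worthwhile if space allows.
3. Keep one diet throughout and record its iron content. Standard chow often contains 200 ppm or more, which can mask poor absorption, so I'd use a defined diet near 50 ppm. Discuss the iron source with the supplier, because soluble salts depend less on acid.
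4. Have the technician weigh and score condition monthly, then weekly after a year. Take about 75 µl of blood every three months for a blood count, and bank plasma and faeces. Bleed everyone equally, since bleeding removes iron.
5. Agree humane endpoints with the vet now, covering weight loss, dermatitis, masses and anaemia, and check that your protocol covers this age. Establish Helicobacter status too.
6. Harvest within two weeks of the target age, at the same time of day after a standard short fast. Measure gastric pH, plasma gastrin, ferritin, transferrin saturation, and liver and spleen non-haem iron. Freeze corpus, duodenum and liver, the last for hepcidin expression.
7. Pin the stomach flat for fixation and embed several forestomach-to-duodenum strips in one block per mouse. Look for parietal cell loss, metaplasia and ECL hyperplasia, and recheck deletion in old mice. A constitutive Cre model can lose cell type specificity with age. Yours may not, but stain for your factor at each harvest to confirm that its loss stays confined to parietal cells.

Leave fixative and a one-page necropsy sheet in the facility. Most unplanned culls will fall on the technician's days away, and those mice may be your most informative.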